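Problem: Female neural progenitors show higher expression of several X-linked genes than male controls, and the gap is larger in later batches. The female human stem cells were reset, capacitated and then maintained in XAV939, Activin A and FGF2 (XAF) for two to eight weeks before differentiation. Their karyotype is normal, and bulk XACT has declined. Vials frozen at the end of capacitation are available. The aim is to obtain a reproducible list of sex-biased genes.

Likely cause: The inactive X may have eroded during expansion, so that reactivated genes look like sex differences. Continued Wnt inhibition in XAF does not preserve inactivation, and XIST can be gone by roughly seven weeks. It lasts longer in E8, for unknown reasons. Your checks cannot exclude this, because erosion needs no karyotype change and bulk XACT can fall while it spreads.

Remedy: Restart from the early vials and expand in E8. Changing the medium on eroded cells will not repair them.

1. Thaw onto Geltrex in E8 at 5% oxygen, and feed every day. Keep some vials in reserve.
2. Retrieve RNA and coverslips from the end of capacitation, or collect a substitute baseline promptly after thawing.
3. Split with TrypLE or 0.5 mM EDTA, and give 10 µM ROCK inhibitor for 24 hours. These are routine choices with untested effects on erosion.
4. Run XIST qPCR against the baseline every few passages. Treat it only as a warning signal, since even naïve cells express XIST.
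5. Examine XIST and XACT by RNA-FISH alongside H3K27me3 staining at the start, near week three and before differentiation. Overlapping XIST and H3K27me3 mark an inactive X, even if XACT lingers on it. Absence of both with biallelic XACT marks erosion.
6. Differentiate as early as possible, and thaw again if erosion rises steadily.
7. Before calling a gene sex-biased, check its silencing by nascent RNA-FISH or single-cell allelic expression. Do not assume that each parental X is silenced equally often.

Limits: The advantage of E8 is not well established across lines, and long-term E8 cultures also erode. To verify it locally, divide one capacitated batch between media and score nuclei over time. Resetting also removes most imprints, and capacitation does not restore them, so differences at imprinted genes cannot be attributed to sex.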